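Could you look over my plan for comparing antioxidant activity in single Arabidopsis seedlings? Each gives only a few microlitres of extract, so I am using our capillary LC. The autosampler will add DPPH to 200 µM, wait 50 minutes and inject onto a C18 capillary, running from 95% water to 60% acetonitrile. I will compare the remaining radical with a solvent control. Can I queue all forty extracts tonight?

Your 95% water start stands out. Such gradients reduce DPPH during separation and could erase even your control peak. Save the extracts, and tonight inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM with the same gradient and volume. Plot radical area (517 nm) divided by reduced-form area (330 nm) against concentration. Run the seedlings above the point where this levels off, having ruled out detector saturation. A reasonable first guess is 2.5 mM, but your capillary's threshold may differ.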